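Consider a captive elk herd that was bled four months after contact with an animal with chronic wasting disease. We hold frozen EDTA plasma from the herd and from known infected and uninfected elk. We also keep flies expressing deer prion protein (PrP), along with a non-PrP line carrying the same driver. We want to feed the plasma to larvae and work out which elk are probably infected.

Judge each sample by PrP-dependent climbing decline, supported by survival. The reasoning runs as follows.

Larvae fed infected brain develop both toxicity and RT-QuIC seeding. Those fed infected plasma develop toxicity without detectable seeding, perhaps because blood prions are scarce or propagate differently. Negative heads are therefore expected from infected and healthy donors alike, and only the toxicity separates them.

Toxicity slows climbing. At a fixed time after tapping, score flies in the top zone as 1, the middle as ½ and the bottom as 0. Averaging over N flies gives (N + top − bottom)/(2N).

Damage accumulates, so regress this index on age. Vial-mates share conditions, so fit one slope for each of three vials of 15 age-matched, mated females.

Healthy flies also slow down, so require significantly steeper decline than with matched uninfected plasma. General toxicity would harm either genotype, so require no such difference in non-PrP flies. Known infected plasma must meet both conditions.

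Early samples give weaker effects and no cutoff is validated, so confirm positives independently and report negatives as "not detected".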